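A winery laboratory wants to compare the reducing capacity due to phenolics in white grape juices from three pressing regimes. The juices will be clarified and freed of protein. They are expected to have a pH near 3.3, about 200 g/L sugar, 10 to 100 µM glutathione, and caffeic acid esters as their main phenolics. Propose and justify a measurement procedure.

Model answer: One class of compound is to be measured against a variable background of another that can join in the assay chemistry. A background substance may change the target's response even when it yields little signal itself, so testing it alone cannot clear it.

Here glutathione accompanies the phenolics. If juice behaves like pure mixtures, FRAP will read high, and a press that preserves glutathione could appear to extract more phenolics.

With pure compounds, a twofold molar excess of thiol can roughly double a phenol's FRAP response, and nearly quintuple it for some pairs. Recycling of the phenol is a possible cause, but its simple stoichiometry tends to predict too little. The bias in juice must be measured, so compare glutathione-spiked juice with the sum of juice and spike read separately at matching final concentrations.

For the phenolic value, add mercury(II) acetate before the FRAP reagent, aiming for 2.5 moles per mole of thiol. As the thiol content varies, run a dose series and use the plateau where the solution remains clear. Require an unchanged blank and a masked standard mixture within about 10% of the phenol alone, and dispose of the highly toxic mercury as hazardous waste.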